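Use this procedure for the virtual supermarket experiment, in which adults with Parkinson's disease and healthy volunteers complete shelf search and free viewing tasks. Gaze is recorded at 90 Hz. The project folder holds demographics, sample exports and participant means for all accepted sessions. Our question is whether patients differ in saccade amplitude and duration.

1. Calculate each person's percent invalid samples within the analyzed period, separately by task. Acceptance is insufficient protection, because losses below 1% can cluster around saccades and break them into shorter pieces.
2. Compare loss between groups by rank-sum test, and graph outcomes against it. This reveals imbalance and whether the ranges overlap, which adjustment requires.
3. Fit `outcome ~ group + age + sex` to establish the starting estimate.
4. Always fit again with continuous `percent_invalid` added. This is the essential step. Keep the term even if tremor causes the loss, because the disease can disturb the recording as well as the eyes. Merely tightening exclusion may leave groups unequal.
5. If a few sessions drive the slope, repeat without them to check stability.
6. Tabulate both group coefficients and the loss slope with confidence intervals. Correlated predictors reduce precision, so distinguish a smaller coefficient from a wider interval.
7. Claim robustness to loss only for differences that remain. Describe the rest as inseparable from tracking quality. They are not proven artifacts, since loss may also reflect disease severity.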